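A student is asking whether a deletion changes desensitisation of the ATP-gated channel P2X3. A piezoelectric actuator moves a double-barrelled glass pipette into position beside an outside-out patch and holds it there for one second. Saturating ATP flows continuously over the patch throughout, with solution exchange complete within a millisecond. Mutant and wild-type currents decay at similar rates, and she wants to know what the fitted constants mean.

Approximate the current as I(t) = Imax × A(t) × H(t), where A is stimulus-driven activation and H is the undesensitised fraction. If both fall exponentially, 1/τobserved = 1/τA + 1/τH, so rapidly falling activation hides changes in H. This probably affects poked PIEZO1 because cells relax, although evidence varies and users should check against pressure clamp.

Here, flowing ATP keeps A constant, giving τobserved = τH. She should fit the decays normally and read matching constants as no detectable change in desensitisation rate. Open-tip recordings can verify steady delivery.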